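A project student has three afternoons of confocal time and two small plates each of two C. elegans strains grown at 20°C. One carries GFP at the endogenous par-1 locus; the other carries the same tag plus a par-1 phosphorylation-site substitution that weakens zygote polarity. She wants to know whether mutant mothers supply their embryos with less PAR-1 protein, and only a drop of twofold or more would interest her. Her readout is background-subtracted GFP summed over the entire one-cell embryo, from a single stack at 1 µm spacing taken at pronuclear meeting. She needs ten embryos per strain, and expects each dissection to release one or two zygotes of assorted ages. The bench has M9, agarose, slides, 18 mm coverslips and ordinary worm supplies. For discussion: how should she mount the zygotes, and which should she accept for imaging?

The usual mount is to cut mothers in M9 and put the embryos on an agarose pad under a coverslip, so I want to know whether any part of that could distort total GFP. The pad holds the embryo still, but also squeezes it. That might matter if I were measuring cortical flow or domain size in a weakly polarized mutant. Here, though, redistributing PAR-1 leaves the sum essentially unchanged, and slight flattening reduces signal loss with depth. I see no reason to buy spacer beads.

M9 also sets the osmotic conditions. Very young zygotes, still in meiosis, have not finished their eggshell and permeability barrier, so buffer and pressure can damage them. By the time pronuclei are visible, they normally tolerate both. Since she images at meeting, she can pass over the youngest and do without special medium. The coverslip limits oxygen, but a few embryos waiting several minutes in an unsealed mount should have plenty. Fluorescence from the pad comes out with the background, and 1 µm sampling is unlikely to create a twofold difference in something as large as an embryo.

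Could selection bias the comparison? Weak polarity may shift where the pronuclei meet or reduce pseudocleavage, so demanding a normal appearance could exclude the most affected mutants. Staging by the pronuclei alone avoids that. Accepting only embryos already at meeting would waste most dissections, whereas earlier pronuclear embryos get there within roughly ten to fifteen minutes. If I assume one usable embryo per two dissections and ten minutes per dissection, twenty embryos take about seven hours, which fits three afternoons.

I am confident the standard mount is right. She should dissect in M9, mount on a 2% agarose pad and gently lower an 18 mm coverslip. She should accept any intact zygote with two visible pronuclei that have not yet met or are just meeting, regardless of brightness, asymmetry or meeting position, follow it in transmitted light, and take the stack at meeting with identical settings for both strains.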